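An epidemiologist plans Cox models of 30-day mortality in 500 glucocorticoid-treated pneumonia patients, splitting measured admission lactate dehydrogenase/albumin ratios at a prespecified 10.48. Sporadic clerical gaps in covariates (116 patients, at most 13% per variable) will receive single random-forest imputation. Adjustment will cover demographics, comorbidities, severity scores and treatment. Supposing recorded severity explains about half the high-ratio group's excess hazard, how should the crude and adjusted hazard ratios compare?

Let's imagine we got the comparison wrong although the model diagnostics looked fine. Working backwards, the step they would miss is imputation, because the Cox model treats filled-in values as measured. If the sickest patients had preferentially lost their severity data, we could impute them as too healthy, underadjust and leave too much hazard attached to the ratio.

How likely is that here? We have gaps in 23% of patients, but they are sporadic and clerical, every covariate is at least 87% complete, and the ratio itself is measured. Correlated clinical variables will also recover some of the missing information. Single imputation may leave slight residual confounding and somewhat narrow intervals, but we would have to lose much of the severity information to erase the expected attenuation. These gaps are unlikely to do that.

So we expect a crude hazard ratio above one, and an adjusted ratio that is smaller but still above one. Provided the other covariates shift it little, the excess over one should roughly halve. For illustration, a crude 3.0 would become about 2.0, and a crude 2.0 about 1.5. Whether the adjusted interval excludes one will depend on the effect size and number of deaths.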